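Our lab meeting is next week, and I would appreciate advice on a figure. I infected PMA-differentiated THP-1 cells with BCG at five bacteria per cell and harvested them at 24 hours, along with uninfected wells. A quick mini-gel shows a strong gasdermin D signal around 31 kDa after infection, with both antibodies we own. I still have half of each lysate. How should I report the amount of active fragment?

Rerun your lysates beside a positive control before quantifying. Make it by treating differentiated THP-1 cells with 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes. Your signal may hide two fragments that both antibodies detect, with only one matching the pore-forming form. Use a long 12% Bis-Tris run and a light exposure, then report band/actin only for the band that lines up with the control. It will probably be the upper one, but the evidence is slim, so trust the alignment. Until then, label your signal "an approximately 30 kDa gasdermin D fragment."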